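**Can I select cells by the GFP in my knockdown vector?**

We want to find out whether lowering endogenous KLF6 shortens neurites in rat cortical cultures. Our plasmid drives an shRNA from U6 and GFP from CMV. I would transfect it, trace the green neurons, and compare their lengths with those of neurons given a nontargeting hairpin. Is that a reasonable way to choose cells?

The usual approach is to trust the built-in marker, and its flaw appears when KLF6 is overexpressed upstream of 2A-mCherry. In rat cortical neurons, that construct gives less growth than untagged KLF6, for unknown reasons, so fluorescent cells can suggest that an active gene is inactive. Those experiments call for untagged KLF6 and a separate reporter plasmid.

Your hairpin and GFP come from separate promoters, and no test protein is linked to the marker. The problem therefore doesn't arise, and moving GFP onto another plasmid would only make it a less reliable guide to which cells received the hairpin.

Run an ordinary knockdown experiment. Use the same backbone and DNA amount for the nontargeting control, and confirm by immunostaining that green neurons have less KLF6. Include an independent KLF6 hairpin to help distinguish knockdown from off-target effects. Trace blind to condition and compare lengths across independent cultures.

Keep your vector and select cells by its GFP as planned.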